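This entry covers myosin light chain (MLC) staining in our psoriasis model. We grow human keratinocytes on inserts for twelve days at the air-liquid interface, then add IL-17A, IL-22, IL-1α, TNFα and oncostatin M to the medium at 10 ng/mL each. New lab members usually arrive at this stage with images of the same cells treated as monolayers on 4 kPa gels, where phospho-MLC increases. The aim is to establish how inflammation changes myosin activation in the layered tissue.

1. **Write down a separate prediction for the inserts.** Expect phospho-MLC to fall by 24 hours, even though it rises on gels. Softening a substrate leaves cells attached to matrix, whereas upper epidermal cells depend on junctions and differentiation, both of which these cytokines impair. This may explain the opposite responses.

2. **Map both phosphorylated forms in controls.** You need to know where signal can be lost. Look for cytoplasmic, mainly basal phospho-Ser19 and for phospho-Thr18/Ser19 around spinous and granular cells.

3. **Quantify the whole epidermis, then each layer.** Calculate (treated mean − background)/(control mean − background), keeping gels and inserts separate. Score border continuity too, because averages conceal fragmentation.

4. **Pilot with independent cultures.** Fields from one insert are not independent replicates, and no standard effect size exists. The expected decrease rests largely on staining in a single cell line, so check it in ours and again whenever the stimulus or timing changes.

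5. **Verify stimulation before discarding a dim batch.** Induction of CCL20, IL-8 or IL-36γ, together with increased phospho-MLC in companion monolayers, shows that the cocktail worked.

6. **Stain E-cadherin, β-catenin and keratin 10, including a 48-hour harvest.** These track junctions and differentiation. Junctional protein loss is evident by then, and qPCR can miss it.

7. **Record YAP as its own endpoint.** Use mean nuclear intensity over adjacent cytoplasmic intensity, both corrected for background. Nuclear entry and junction damage occur in both formats, so neither tells you which way phospho-MLC moved.

8. **Run every inhibitor with and without cytokines.** Y-27632 and blebbistatin alone disturb junctions and drive YAP into monolayer nuclei. The ROCK2 inhibitor KD025 at 20 μM helps separate the effects, preserving junctions and restraining YAP without appreciably shifting diphosphorylated MLC in inflamed tissue. It may have other targets.

9. **Report phosphorylation only.** Claims about tissue force or Rho activity require their own assays.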